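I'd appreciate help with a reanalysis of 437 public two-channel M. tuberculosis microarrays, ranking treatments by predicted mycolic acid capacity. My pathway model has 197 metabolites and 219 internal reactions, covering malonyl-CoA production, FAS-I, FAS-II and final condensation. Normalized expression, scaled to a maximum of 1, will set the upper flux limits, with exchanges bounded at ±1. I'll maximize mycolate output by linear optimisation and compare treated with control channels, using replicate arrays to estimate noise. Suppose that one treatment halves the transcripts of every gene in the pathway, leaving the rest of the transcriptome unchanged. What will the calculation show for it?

If every limiting bound in a linear programme halves, its optimum halves too, so the question is whether your processing preserves that change. Whole-array normalization should, since the pathway is a small part of the transcriptome, and gene-specific dye bias should be modest beside a coordinated twofold drop. Scaling needs more care. Dividing each channel by its own pathway maximum would erase the effect, and using log intensities would shrink it. Linear intensities with a shared divisor, or an unchanged array-wide maximum, preserve it.

The fixed exchange bounds could also mask the drop if they limited output first. Each mycolate needs dozens of malonyl-CoA units and a comparable or somewhat larger amount of reductant, so the heavily used carboxylase step competes with cofactor uptake to be the bottleneck. Its bound would need to be roughly 0.5 or more for uptake to take over. Most genes lie well below the array maximum, so an internal limit is likelier, and the solver's shadow prices will confirm it.

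Precursor or cofactor shortages elsewhere could matter in real cells, but they cannot enter this calculation, and your hypothetical treatment leaves those genes unchanged.

With linear values on a common scale, you should get about half the control's maximum mycolate output, a log2 ratio near −1. The treatment will rank as an inhibitor of predicted capacity, provided that shift exceeds your replicate noise. This does not by itself show that actual synthesis halves.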